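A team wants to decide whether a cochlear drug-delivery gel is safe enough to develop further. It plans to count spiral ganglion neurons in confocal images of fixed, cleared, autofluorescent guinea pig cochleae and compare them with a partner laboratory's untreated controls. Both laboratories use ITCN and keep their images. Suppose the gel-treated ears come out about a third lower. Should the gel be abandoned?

1. What besides toxicity could explain the gap?

The laboratories could have different ITCN downloads. In such images, the one without a threshold setting averages about 1.6 neurons for each one a person counts. Using it only for controls would imitate neuron loss.

2. What must the team establish first?

It needs each laboratory's version and threshold. A threshold field identifies the UC Santa Barbara version.

3. Which counts should decide the gel's future?

Use Santa Barbara counts at 0.1, which approach manual counts on average. Keep those already made that way, recount the rest, and judge the gel on that comparison.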